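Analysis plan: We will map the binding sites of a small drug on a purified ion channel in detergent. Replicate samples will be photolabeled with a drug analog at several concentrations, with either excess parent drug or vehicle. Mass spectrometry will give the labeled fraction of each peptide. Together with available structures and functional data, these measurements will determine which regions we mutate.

An adduct can lie beside a probable drug site and still resist competition by that drug. AziPm labeling of helix S6 in detergent-solubilized HCN1 does so with propofol. Requiring protection, meaning reduced labeling with parent present, would discard that lead. This is a single example, and whether it reflects propofol binding or nearby probe sticking is unsettled.

We will list all reproducible adducts and mark poorly covered regions as untested. Sites that label at low probe concentration, plateau and are protected by 100-fold excess parent will come first, unless deleting their domain preserves the drug response.

Unprotected sites will be retested at lower probe concentration, if measurable, with the parent concentration unchanged. A known protected peptide must still show protection, or we will repair the assay. A fall beyond replicate scatter will raise a candidate's rank, while persistence will leave its cause open.

This scheme is workable but has not been shown to outperform strict filtering. We will report remaining adducts as unresolved and mutate them where independent structural or functional evidence supports a nearby pocket, allowing an offset of one to two helical turns.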